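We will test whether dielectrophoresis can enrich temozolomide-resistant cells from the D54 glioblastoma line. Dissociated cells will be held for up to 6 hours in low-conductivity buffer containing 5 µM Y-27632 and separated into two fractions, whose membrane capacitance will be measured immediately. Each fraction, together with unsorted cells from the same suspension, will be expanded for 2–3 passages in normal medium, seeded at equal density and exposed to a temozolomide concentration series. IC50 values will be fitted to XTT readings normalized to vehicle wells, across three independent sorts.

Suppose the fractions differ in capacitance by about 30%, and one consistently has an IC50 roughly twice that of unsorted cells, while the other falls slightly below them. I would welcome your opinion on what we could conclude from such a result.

Y-27632 alters the cortical cytoskeleton and could change membrane folding, and hence capacitance. However, both fractions and the unsorted cells share that exposure, provided their holding times are similar. Its inhibition is reversible, and two or three passages separate it from the drug assay. To create your result artificially, it would have to leave a lasting, fraction-specific twofold effect, which is unlikely. It may influence the absolute capacitances, so report those as measured in this buffer.

XTT assumes that metabolic signal tracks viable cell number, and temozolomide needs cells to replicate before much of its toxicity appears. A slower-growing fraction could therefore look resistant. Equal seeding and vehicle normalization do not fully remove this, but expansion should erase temporary sorting stress and cell-cycle synchrony. A remaining growth difference would need to be substantial to explain a doubled IC50, and you would probably see it during passaging and in the vehicle wells. An assay spanning several doublings is appropriate.

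I would conclude that dielectrophoresis reproducibly enriches D54 cells with roughly twofold lower temozolomide sensitivity, that this persists for two or three passages, and that the fractions differ in capacitance at sorting. The small shift in the other fraction fits, since removing a resistant minority need not change the bulk response much. The result would not show that capacitance causes resistance, that the enriched fraction is pure, or that the relationship extends to other glioblastomas.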